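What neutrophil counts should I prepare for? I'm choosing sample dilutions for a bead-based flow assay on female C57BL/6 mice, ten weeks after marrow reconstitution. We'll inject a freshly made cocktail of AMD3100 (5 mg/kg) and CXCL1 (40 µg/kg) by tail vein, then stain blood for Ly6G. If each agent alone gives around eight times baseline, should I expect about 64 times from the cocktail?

Top answer. You're predicting a mixture from the behaviour of its components. Agents that act on the same cells needn't combine by any simple arithmetic, and that applies to their side effects as much as to the response you want.

Your forecast takes for granted both that the rises multiply and that two tolerable doses make a tolerable cocktail. The first assumption would have you overdiluting. The second could leave you with nothing to dilute, because those doses of AMD3100 and intravenous CXCL1 can kill mice soon after simultaneous injection, wild types among them. Reports from different labs don't all agree, and the cause hasn't been identified.

Keep the agents in separate syringes, and give CXCL1 20 minutes after AMD3100, a schedule that mice have tolerated. Then expect about 10 to 14 times baseline, which is roughly additive. Start by diluting those samples about twofold more than your single-agent samples.

Test this on a few animals first, bleeding before dosing and at one, two and three hours. Decide humane endpoints beforehand and observe continuously after CXCL1. If they show distress, stop and revisit dose, route and interval. If they stay well, keep the 20-minute gap and set your dilutions from their counts.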